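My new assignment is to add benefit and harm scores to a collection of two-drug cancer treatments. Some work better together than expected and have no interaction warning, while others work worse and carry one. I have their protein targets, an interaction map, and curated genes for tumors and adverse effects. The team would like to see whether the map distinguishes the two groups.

Counting steps to adverse-effect genes is my first instinct, but it would probably make the better pairs look worse. They tend to be closer to those genes as well as to tumor genes. I'll therefore propagate from each pair's combined targets by random walk with restart, discard the targets themselves, and trim the ranking at its elbow. Separate enrichment scores should distinguish the groups better, with disease higher for synergistic pairs and general or liver toxicity higher for warned pairs. I'll inspect both directions, since heart and nerve toxicity may still run backward.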